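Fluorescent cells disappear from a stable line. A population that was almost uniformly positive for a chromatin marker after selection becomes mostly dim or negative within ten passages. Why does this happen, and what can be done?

The usual cause is promoter silencing, often compounded by dim cells outgrowing bright ones. There are three possibilities to separate:

- The transgene is silenced, which is especially common with CMV and tandem plasmid insertions. Use EF1α, PGK or a UCOE-containing vector instead.
- The marker slows growth, so low expressers take over. Choose moderately fluorescent cells, particularly if the brightest show abnormal mitoses.
- The DNA is lost or never integrated. Select for longer and isolate clones, or use lentivirus or piggyBac.

To tell them apart, compare transgene copy number by genomic qPCR in sorted bright and negative cells, and treat some negatives with 1 to 2 mM sodium butyrate for 24 to 48 hours. Returning fluorescence indicates silencing, although methylated copies may need several days of decitabine. Missing DNA indicates loss or overgrowth by cells that never carried the marker, and slower growth of bright cells indicates a fitness cost.

For now, thaw an early vial, maintain selection, sort the middle of the positive peak and freeze plenty. If it drifts again, rebuild with resistance linked to the marker through a 2A peptide or IRES, ideally at a safe harbour such as AAVS1 or Rosa26. With separate promoters, cells can stay resistant while going dark.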